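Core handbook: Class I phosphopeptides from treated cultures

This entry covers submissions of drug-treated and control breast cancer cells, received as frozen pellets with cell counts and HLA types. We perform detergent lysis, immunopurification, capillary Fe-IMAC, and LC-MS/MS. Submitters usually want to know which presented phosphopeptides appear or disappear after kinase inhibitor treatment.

1. Lyse without EDTA, adding 2 mM MgCl₂ and 100 U/mL Benzonase. The nuclease needs magnesium to destroy capillary-blocking DNA.

2. Add phosphopeptide standards to the immunopurified material so losses are visible, and dry it.

3. **Use hydrophilic interaction (HILIC) tips for cleanup.** Our routine C18 tips can miss hydrophilic peptides and deliver signal-suppressing detergents and polymers. Equilibrate 10 µL of rinsed polyhydroxyethyl aspartamide twice with wash solution (90% acetonitrile, 20 mM ammonium formate, pH 3).

4. Redissolve in 10 µL of 200 mM ammonium formate, then add 90 µL acetonitrile to promote binding. Load and flush out contaminants with 100 µL wash solution.

5. Apply 100 µL of 50% acetonitrile/0.2% acetic acid twice. This recovers peptides while leaving proteins behind.

6. Remove water by drying, then redrying twice from methanol. In the hood, block iron-binding carboxylates with 80 µL anhydrous 3 M methanolic HCl. Dry after **15 minutes** and repeat, since prolonged exposure creates by-products.

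7. Enrich on Fe-NTA, which tends to give broader coverage than iminodiacetic acid resin.

The cleanup preference is provisional. Verify it against C18 using surplus control eluate.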